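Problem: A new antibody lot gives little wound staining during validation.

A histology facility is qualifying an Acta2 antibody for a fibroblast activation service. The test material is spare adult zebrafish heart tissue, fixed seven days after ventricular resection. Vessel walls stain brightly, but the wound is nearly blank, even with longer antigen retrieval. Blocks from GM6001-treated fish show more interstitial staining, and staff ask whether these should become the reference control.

Likely cause: The bright vascular smooth muscle shows that the antibody works. In this tissue, fibroblasts activate and induce postnb and fn1a/b without a detectable rise in acta2, so a faint wound is expected. The treated blocks would make a misleading reference, because the additional Acta2+ cells that appear under GM6001 lack a col1a2 fibroblast reporter.

Remedy:

1. Stop increasing retrieval, and keep vessel walls as the staining control.
2. Obtain col1a2 or tcf21 reporter hearts. Label Acta2, nuclei and an endothelial marker such as fli1a, since endocardium also transcribes col1a2.
3. Base the service on fibroblast abundance and on postnb and fn1a/b within fibroblasts, relative to uninjured hearts.
4. Check the Acta2 signal by scoring about 650 cells per heart, omitting vessel-associated Acta2+ cells. Divide reporter-positive Acta2+ cells by all Acta2+ cells scored, expecting nearly zero.

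The evidence on overlap covers one reporter and the first week, so confirm it with a second fibroblast marker. Describe the existing treated blocks as containing "interstitial Acta2+ cells of undetermined identity". Even "myofibroblast-like" claims too much.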